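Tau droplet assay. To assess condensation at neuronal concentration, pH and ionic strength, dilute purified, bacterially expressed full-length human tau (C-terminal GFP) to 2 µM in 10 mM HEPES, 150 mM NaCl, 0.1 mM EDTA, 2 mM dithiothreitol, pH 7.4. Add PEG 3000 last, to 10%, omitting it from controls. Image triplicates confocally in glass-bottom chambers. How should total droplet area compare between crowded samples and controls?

Expected result: Total droplet area should be much greater with 10% PEG. Crowded samples should develop round, GFP-bright droplets, roughly a micrometre to a few micrometres across, within minutes to tens of minutes. Controls should remain diffuse, with droplet area near zero.

Rationale: Tau is largely disordered, and its oppositely charged regions make many weak contacts between molecules. At 2 µM in 150 mM NaCl, these contacts are too well screened to drive appreciable condensation unaided. PEG favours association, largely through excluded volume, and lowers the concentration needed for phase separation.

Buffer choice: For the droplets to be peculiar to HEPES, the buffer would have to promote tau association itself. At 10 mM it is a weakly interacting component that adds only a few millimolar to the ionic strength, and it is equally present in the controls. The main determinants are crowding, salt, pH and tau concentration. Another buffer at similar pH and ionic strength, including a potassium-rich mixture resembling axonal cytoplasm, might shift droplet size or number, but is unlikely to abolish the effect of this much PEG. HEPES is suitable for the comparison.

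Readout: Image all chambers at the same time after mixing and the same height above the glass, apply one intensity threshold, and report the summed droplet area per field for each replicate. All three crowded samples should lie well above the controls.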